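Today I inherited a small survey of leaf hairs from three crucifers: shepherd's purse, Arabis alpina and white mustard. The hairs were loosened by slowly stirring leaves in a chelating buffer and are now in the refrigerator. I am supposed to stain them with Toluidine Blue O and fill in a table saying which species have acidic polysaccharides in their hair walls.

A pale hair may simply be one that the dye has not yet entered. Arabidopsis trichomes turn pinkish purple within five minutes after bead vortexing, yet want roughly an hour after gentle stirring, presumably because their walls escape damage. A brief dip could therefore turn my table into a ranking of permeability.

I will budget at least an hour, but I cannot assume that Arabidopsis timing transfers to its relatives. For each species, I will set up four tubes containing 20 µL of hairs washed into phosphate-buffered saline and 20 µL of 0.02% dye, pipetting with a cut tip. They will stay in a dark drawer until I mount them at 5, 30, 60 and 120 minutes. I will count purple, faint and colorless hairs separately, then run the survey at a single time when no species is still gaining positives.

Some vortexed hairs will verify the dye, and Ruthenium Red will provide a second opinion. Unless both that and the long stain are weak, I have no grounds to call a species pectin-poor. Even then, I would want chemical confirmation.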